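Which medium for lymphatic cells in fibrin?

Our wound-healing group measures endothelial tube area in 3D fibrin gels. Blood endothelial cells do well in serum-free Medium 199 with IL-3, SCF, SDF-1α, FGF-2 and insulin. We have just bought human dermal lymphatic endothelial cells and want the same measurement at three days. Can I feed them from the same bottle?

Best answer: Supplement it first. On those five factors alone, expect mostly cords that seem to break up instead of hollowing out. Keep the factors and include 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin in the very first feed, once the fibrin sets. Renew everything at 48 hours. These drugs are meant to oppose regression, and branched networks with open lumens should develop within 48–72 hours, without VEGF-C or phorbol ester. Support is largely visual and from one laboratory, so keep some drug-free gels and check lumens in confocal cross-sections.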